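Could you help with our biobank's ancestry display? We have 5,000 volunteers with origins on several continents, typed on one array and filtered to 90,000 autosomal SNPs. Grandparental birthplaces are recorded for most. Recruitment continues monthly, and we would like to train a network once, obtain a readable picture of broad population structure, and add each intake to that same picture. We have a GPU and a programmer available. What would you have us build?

Build a contrastive encoder that matches two perturbed versions of each volunteer, with other volunteers as negatives. Give it a three-dimensional, unit-length output, displayed in an equal-area projection.

Spend your care on the perturbation, which should mainly change alleles. Just marking calls as missing preserves the truth, yet tends to place newcomers much less accurately, and removing more calls does not repair that.

Whenever you generate a version, sample two independent rates uniformly from zero to 0.99. At the first rate, move genotypes by one allele, sending homozygotes to 1 and heterozygotes equally often to 0 or 2. Do not tell the network which ones moved or cap the rate at something biologically plausible. At the second rate, mask calls. Then one-hot encode the four states.

The benefit is poorly characterized for subtle human structure. Try all pairings of 0, 0.5 and 0.99 as the two maxima, with several seeds, and score reserved volunteers by three-nearest-neighbor classification. If you later need fine local classification of complete genotypes, t-SNE may serve better.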